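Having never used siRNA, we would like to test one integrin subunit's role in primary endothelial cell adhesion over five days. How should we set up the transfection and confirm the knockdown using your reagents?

I'd use a lipid reagent made for siRNA, such as Lipofectamine RNAiMAX, with two or three independent siRNAs at 10 nM, and test adhesion on days 3 and 5. I don't supply reagents or know which range you mean, so check these starting amounts against your product's protocol.

Use cells at passages 2 to 5, seeded on gelatin to reach 60 to 70% confluence the next day. For each well of a six-well plate, dilute 20 pmol siRNA and 3 to 5 µl lipid separately in 100 µl Opti-MEM each. Combine, wait 10 minutes, and add to 1.8 ml medium without antibiotics or heparin, a common endothelial supplement that interferes with delivery. Return to complete medium after four to six hours. Include non-targeting and lipid-only controls, and first run a pilot at 5, 10 and 25 nM with a positive control such as GAPDH siRNA. Choose the lowest effective dose that leaves the cells healthy.

Confirm knockdown by qPCR at 48 hours, aiming for at least a 70% reduction. Then measure surface protein by flow cytometry on both assay days, because integrins can outlast their mRNA. A western blot will do if you lack a flow antibody. If protein rebounds by day 5 in the pilot, retransfect on day 3.

For adhesion, detach gently with EDTA or Accutase and resuspend in serum-free medium containing calcium and magnesium, which integrin binding depends on. Plate 20,000 viable cells per well in a 96-well plate coated with your integrin's ligand at about 10 µg/ml and blocked with 1% BSA. After 30 minutes, wash gently, fix and stain with crystal violet. Include BSA-only wells and a matrix your integrin doesn't bind, and look for agreement between siRNAs across three experiments.

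If lipid delivery is toxic or weak, try electroporation, while lentiviral shRNA is better beyond a week. A function-blocking antibody, where available, makes a quick independent check.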